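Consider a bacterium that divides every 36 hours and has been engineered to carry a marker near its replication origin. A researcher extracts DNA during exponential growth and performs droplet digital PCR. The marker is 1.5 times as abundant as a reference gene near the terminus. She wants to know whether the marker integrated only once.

Question 1: Does slow growth mean the excess must be extra insertions?

No. Replication may also be slow, leaving many chromosomes with two origins and one terminus.

Question 2: What should she measure instead?

She should duplex the marker with a single-copy gene within 10 kb, outside the homology arms and vector. Copy number is λ_marker/λ_neighbor, where λ = −ln(negative droplets/total droplets).

Question 3: How can she check the explanation, given sparse evidence in slow growers?

She should test stage-matched wild type instead of assuming fork speeds. Native site/neighbor sets her baseline, and neighbor/terminus near 1.5 supports positional bias.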